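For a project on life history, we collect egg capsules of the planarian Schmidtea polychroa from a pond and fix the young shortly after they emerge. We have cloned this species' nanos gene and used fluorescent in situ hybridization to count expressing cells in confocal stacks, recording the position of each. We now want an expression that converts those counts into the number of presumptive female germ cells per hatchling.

A probe reports a transcript, whatever cell makes it. Your regional count is therefore T = G + S, the sum of germ cells and any somatic cells expressing nanos. Germ cells should also express piwi-1, while requiring nanos excludes ordinary neoblasts. The double-positive count D thus estimates G. With p = D/T measured in double-stained animals, an existing count converts as G ≈ pT.

Taking T at face value assumes p = 1. In newly hatched sexual Schmidtea mediterranea, that holds where testes form, but p is only about 0.4 where ovaries form, giving a 2.5-fold overcount. The remaining cells there are probably somatic. Nor can klf4l replace piwi-1, as it misses nearly half of those female germ cells.

That value is tentative and cannot be borrowed for your species. Stain age-matched hatchlings for nanos, the piwi-1 ortholog and DAPI. Confirm clear neoblast staining at the relevant depth, exclude the eyes, and score both signals around single nuclei in individual sections. Calculate p by region and animal, then report pT with uncertainty across animals.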